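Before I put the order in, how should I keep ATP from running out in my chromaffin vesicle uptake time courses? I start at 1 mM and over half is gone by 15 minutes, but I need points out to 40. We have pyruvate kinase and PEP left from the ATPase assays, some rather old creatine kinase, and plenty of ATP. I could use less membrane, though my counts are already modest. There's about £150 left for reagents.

I'd spend the money on phosphocreatine and, if it stretches, fresh lyophilised creatine kinase. Avoid the pyruvate kinase system if you're measuring nucleotide uptake, because PEP inhibits the granule nucleotide carrier even at tens of micromolar. For amine uptake alone it should be fine, provided you supply potassium and remove any ammonium sulfate from the enzyme.

Keep your membrane amount and 1 mM ATP, and start with 5 mM phosphocreatine, 20 U/ml creatine kinase and about 2 mM total magnesium. Use magnesium acetate, since sulfate inhibits ATP uptake. Go to 10 mM phosphocreatine if ATP sags late.

- Old creatine kinase often loses activity, so rely on yours only if ATP holds at 0, 15 and 40 minutes with membranes present.
- Compare uptake over the first 3 to 5 minutes with and without the mix, to catch inhibition before depletion matters. Include the mix in your pump-inhibited blanks.
- If ATP is your tracer, use a tritium or alpha-phosphate label, since regeneration replaces a gamma label with cold phosphate.

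If the mix inhibits, top up with neutralised MgATP, starting at about 0.4 mM every 10 minutes and adjusting to the measured loss. For ATP uptake, match the specific activity of the additions to the original. ADP and phosphate will still accumulate, as they will if you simply start at 5 mM MgATP, which is easiest for amine uptake but costs more tracer with labelled ATP. If you do start higher, retitrate chloride, because its optimum for ATP uptake is near 5 mM at 1 mM ATP and rises with ATP.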